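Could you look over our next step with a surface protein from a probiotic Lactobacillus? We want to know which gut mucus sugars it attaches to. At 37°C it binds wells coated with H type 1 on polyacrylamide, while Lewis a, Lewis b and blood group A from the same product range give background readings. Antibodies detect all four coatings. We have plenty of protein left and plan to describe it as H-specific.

Calling it H-specific depends on the three negatives, and those are still unresolved. A sugar can be inactive on one backbone and bind on another, even when an antibody finds it easily.

1. Obtain all four glycans as human serum albumin conjugates too, noting spacers, core sugars and loading. This is the most valuable addition.
2. Coat both series and their sugar-free carriers at about 10 µg/ml, check the coating and titrate your protein. Subtract the matching blank.
3. Repeat at 4°C to look for weak interactions.
4. Test phenotyped secretor and nonsecretor saliva. Saliva contains many glycans, so it can support an assignment without proving it.
5. Confirm hits by preincubating with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

If the carriers disagree, show both results and describe the binding as presentation-dependent. List a sugar as undetected only when all four carrier and temperature combinations fail, controls work and saliva does not contradict them. Little is known about how often ligands are missed, so your original description may yet hold.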